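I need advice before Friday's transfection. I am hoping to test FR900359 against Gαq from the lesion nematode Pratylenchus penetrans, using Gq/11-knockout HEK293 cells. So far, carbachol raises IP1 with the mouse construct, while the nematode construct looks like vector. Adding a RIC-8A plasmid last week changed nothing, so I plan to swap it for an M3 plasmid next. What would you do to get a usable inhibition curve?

Keep RIC-8A in when you add M3. A nematode Gαq can stay silent with either one and respond with the pair, perhaps because poor folding and weak coupling each suffice to hide the signal. Last week's result does not rule RIC-8A out.

On Friday, give 2.8 million cells in a 10 cm dish 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector with 24 µg polyethylenimine. Other groups have had mixed outcomes, so test this against the single additions and Gαq alone. Give each a control without Gαq, and retain your mouse reference.

Two days later, stimulate 50,000 cells per well of a 384-well plate in LiCl buffer for 40 minutes at 37 °C, titrating carbachol to 100 µM. Subtract unstimulated IP1, and look for a dose-dependent rise above control in three separate transfections. If nothing responds, inspect expression and localization.

Pick the carbachol dose for FR900359 from your curve, since the highest may not be best. Confirm inhibition with calcium and report the two potencies separately.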